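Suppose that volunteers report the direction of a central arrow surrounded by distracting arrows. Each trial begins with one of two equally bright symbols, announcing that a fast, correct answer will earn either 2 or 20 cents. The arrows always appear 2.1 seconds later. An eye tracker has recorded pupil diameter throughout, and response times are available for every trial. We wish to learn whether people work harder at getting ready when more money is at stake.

The quantity to compare is the rate at which the pupil is widening as the arrows arrive. It is tempting to average diameter late in the wait and subtract a pre-cue baseline, but that measure can show no reward effect even when the rate shows a clear one. People seem to mobilise effort at the last moment, and the pupil follows slowly, so little difference in size has built up by target onset. The distant baseline probably adds noise as well.

1. Clean the traces of blinks and align them to arrow onset.
2. Average over all conditions and find where the final rise begins, usually expected about 700 ms before the target. Fix this start before comparing rewards.
3. End the window 300 ms after onset, since cognitive responses to the arrows need roughly 400 ms to emerge. Use 200 ms if the arrows could provoke a light reflex.
4. For each person's average trace in each condition, compute slope = Σ(t − mean t)(p − mean p) / Σ(t − mean t)², where p is diameter and t is time in seconds. No baseline subtraction is needed.
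5. Compare slopes within participants. A steeper rise suggests more preparation.

Check that the ramp is roughly straight and that modest window shifts preserve the direction of the effect, because these limits rest on little evidence. Then re-baseline to the 500 ms before the arrows. A difference in the first 200 ms after onset is too early to be target-evoked, although it reflects the same ramp and is not independent confirmation.

Payment should depend on performance, as it does here, or the effect may be much weaker. An effort interpretation gains support if steeper slopes accompany faster answers and size differences fade before feedback, but reward-related arousal cannot be fully excluded. Keep mean size as a secondary measure, since simpler tasks can show size effects before the target.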